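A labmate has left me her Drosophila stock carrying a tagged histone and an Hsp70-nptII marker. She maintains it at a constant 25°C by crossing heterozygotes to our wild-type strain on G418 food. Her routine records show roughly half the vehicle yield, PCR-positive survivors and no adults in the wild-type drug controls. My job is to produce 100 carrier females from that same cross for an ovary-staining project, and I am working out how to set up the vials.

Half the vehicle yield, all of them carriers, is what complete recovery from a heterozygous parent looks like, and she gets it at a constant 25°C. That tells me basal expression already protects one copy of this insertion.

An Hsp70 promoter does make me pause. Its leakiness can fall short with hph, and with blasticidin resistance at some sites, so that a selective dose kills carriers too. Those cases call for 30-minute shocks at 37°C on days 1, 3, 5 and 7, calibrated alongside dose. Here there is no missing class of carriers to rescue, and I am changing neither marker, site nor background.

I will use her G418 dose and food recipe at 25°C, with no heat shock. A quarter of the vehicle yield should be carrier females, so the vial count is 100 divided by that quarter, rounded up, plus spares for infertile crosses. I will include her usual vehicle and wild-type controls, collect adults through day 21, and check a sample by PCR as she does.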